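A difference that needs some accompanying cue disappears when an experiment is tidied until the cue is gone. I met this twice in today's reading.

The mould Aspergillus fumigatus makes certain sugar chains in complex broth but not detectably in minimal medium, probably because expression of the enzyme responsible depends on the medium. In the cleaner culture, deleting that enzyme seems to change nothing.

Camelina embryos, for unknown reasons, can make extra shoots after Agrobacterium inoculation, but only if they've been pricked. With intact embryos I'd have called inoculation irrelevant to shoot yield.

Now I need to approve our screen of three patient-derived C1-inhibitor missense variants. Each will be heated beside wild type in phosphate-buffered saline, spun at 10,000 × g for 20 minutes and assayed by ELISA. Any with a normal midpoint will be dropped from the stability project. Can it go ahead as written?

Here too we'd be discarding candidates on one simplified condition, where a conditional defect can't appear. Saline is my minimal medium or unpricked embryo, and what it omits is the cell's dense population of macromolecules. We might drop a truly unstable variant.

Unlike the mould, purified protein has no gene to induce, so I need a physical challenge. Ficoll at 30% can expose instability that buffer hides, probably by crowding, although the evidence is one variant. I'll amend the plan: one volume of each 1 mg/ml protein into three of 40% Ficoll or buffer, heated together for two hours in triplicate. Nothing gets dropped until it matches wild type in both.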